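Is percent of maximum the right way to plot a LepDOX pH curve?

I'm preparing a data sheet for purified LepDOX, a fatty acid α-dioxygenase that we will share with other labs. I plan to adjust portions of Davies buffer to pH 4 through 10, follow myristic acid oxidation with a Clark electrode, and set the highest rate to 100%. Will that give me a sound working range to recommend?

Your data sheet would claim a sharp optimum for an enzyme that has a broad plateau. Purified LepDOX, like CalDOX, is close to fully active from pH 6 to 9 in suitable individual buffers. With Davies universal buffer, activity of these enzymes is detectable at pH 7 alone, and even there it is roughly ten times lower than in Tris. Calling that point 100% conceals the loss and keeps the false shape, because normalization removes only a constant proportional loss.

Both enzymes are also much slower in 0.1 M sodium phosphate than in acetate at pH 6 or Tris at pH 7. The phosphate that Davies buffer carries to every pH might be inhibitory, though ionic strength could instead be changing the availability of the fatty acid.

Here is how to get a useful curve.

1. Change the buffers, which matters more than anything else. Use sodium acetate from pH 4 to 6, Tris–HCl from 7 to 9 and glycine–NaOH from 9 to 10, all at 0.1 M.
2. Confirm the pH in the assembled reactions. Acetate holds pH 6 only weakly, and the same goes for Tris at pH 7.
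3. Keep the enzyme concentration fixed, and read the initial slope of each oxygen trace at 25 °C with 2 mM myristic acid and 1% (v/v) Triton X-100.
4. Give each buffer its own symbols and line. If Tris and glycine disagree at the same measured pH, show both values as a buffer effect and do not merge them.
5. Explain in the legend that the curve reflects substrate behaviour too, since protonated fatty acids dissolve less well. You will see little activity at pH 4–5 even in acetate.

Put that figure on the sheet, and tell recipients to do their everyday assays in Tris–HCl at pH 7.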